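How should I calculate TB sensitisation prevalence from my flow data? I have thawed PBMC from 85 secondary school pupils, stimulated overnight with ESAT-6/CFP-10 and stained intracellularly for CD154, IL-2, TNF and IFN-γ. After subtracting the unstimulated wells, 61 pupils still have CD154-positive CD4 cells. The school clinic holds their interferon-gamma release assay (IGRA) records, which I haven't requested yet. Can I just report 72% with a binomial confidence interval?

That figure could be far too high, and it isn't even a safe minimum. Overnight CD154 staining can have a large background, whose noise survives subtraction, as does non-specific activation. Many IGRA-negative people can therefore look positive. The signal may also change little upon IGRA conversion, when IFN-γ, TNF and IL-2 climb clearly.

Recount using CD4 cells positive for any of those three cytokines. For each pupil, make a two-by-two table of positive and negative cells in the stimulated and unstimulated wells. Run a one-sided Fisher's exact test and apply Benjamini–Hochberg correction across pupils, or fit the Bayesian model MIMOSA if you have it. A responder needs **both** a false discovery rate of 0.01 or less **and** at least three times the background frequency. Put your interval around that proportion, noting that it misses weak responses.

Request those clinic records too. The evidence against CD154 is thin and varies between labs, so compare both readouts by IGRA status yourself. List CD154-only responses separately as unresolved, since some might be real.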